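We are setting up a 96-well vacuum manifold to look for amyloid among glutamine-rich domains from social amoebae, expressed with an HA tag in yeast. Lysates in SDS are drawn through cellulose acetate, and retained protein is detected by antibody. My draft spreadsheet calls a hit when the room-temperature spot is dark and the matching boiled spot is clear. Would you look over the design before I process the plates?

Keep both treatments, but drop the requirement that the boiled spot be clear. Amyloid from an unfamiliar domain can partly survive hot SDS, so your spreadsheet would reject the toughest candidates.

1. Spin lysates lightly, around 1,600 g for 10 minutes, and adjust to 1% SDS and 50 mM DTT.
2. Give one half 7 minutes in boiling water and the other the same time unheated. Include a soluble protein, which should pass through, and a heat-sensitive amyloid, whose spot should vanish with boiling.
3. Advance every candidate retained above the soluble control after either treatment.
4. Run both halves of those candidates on 1.8% agarose with 0.1% SDS and blot, wells included. Filters also catch other aggregates, so a spot is only provisional.
5. Take a smear in either lane as evidence of amyloid. Some assemblies stay in the well until boiled, so a blank unheated lane does not cancel a boiled smear.

Nobody knows how common these behaviors are, as the evidence comes from one Sup35 ortholog. Your paired gels will show whether they apply here. Back up the hits with thioflavin T staining and hexanediol resistance in permeabilized cells.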